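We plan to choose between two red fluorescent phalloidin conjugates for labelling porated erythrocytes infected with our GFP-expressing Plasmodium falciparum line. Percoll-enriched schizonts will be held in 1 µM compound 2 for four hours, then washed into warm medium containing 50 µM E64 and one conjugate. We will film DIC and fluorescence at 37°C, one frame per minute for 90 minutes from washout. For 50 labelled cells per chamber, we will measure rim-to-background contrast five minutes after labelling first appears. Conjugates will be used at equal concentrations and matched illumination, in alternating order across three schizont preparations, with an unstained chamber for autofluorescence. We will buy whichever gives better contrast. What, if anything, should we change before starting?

Phalloidin needs a way through the erythrocyte membrane and filamentous actin to bind once inside. Compound 2 holds the schizonts just before egress, and washout lets the programme resume. E64 blocks the final rupture of the host membrane while allowing poration, so you should get accessible cells that stay in place long enough to measure.

Phalloidin staining is usually judged in fixed, washed cells with plentiful actin, whereas you have live cells, a thin membrane skeleton and free dye in the medium. That could make catalogue brightness a poor guide, but your comparison already measures contrast under those conditions. The short actin filaments in the skeleton should bind phalloidin, and background from unbound conjugate is a real part of what you are choosing between.

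Timing also looks reasonable. Poration should begin in many cells within the first few tens of minutes, comfortably inside your film. Cells will not porate together, but measuring from each cell's first labelling largely handles that. A dimmer conjugate may be noticed a frame later and gain a little binding time, though I doubt this would reverse a worthwhile difference. Five minutes need not represent equilibrium, since prompt labelling is useful to you.

GFP should contribute little through ordinary red filters, and your unstained chamber will reveal both bleed-through and autofluorescence. Haemoglobin absorbs some of the excitation light, but much has been digested by this stage and the remainder should leak out on poration. One frame per minute is a modest light dose. Matched illumination may favour one dye's spectrum, which is fair when you are buying for this microscope.

I would start as planned, without changing anything. Alternating the order covers the likely drift in parasite condition, and three preparations are enough for a purchasing decision. Compare the conjugates within each preparation, using one median per chamber, and buy the one with better contrast overall. I am fairly confident this will identify any difference large enough to matter in your films.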